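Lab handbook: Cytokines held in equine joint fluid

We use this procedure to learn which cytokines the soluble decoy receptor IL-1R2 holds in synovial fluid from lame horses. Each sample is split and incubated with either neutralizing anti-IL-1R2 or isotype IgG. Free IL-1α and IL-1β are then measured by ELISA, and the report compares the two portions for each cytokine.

1. Load each cytokine separately onto plate-bound IL-1R2, because an antibody may free one and leave the other, even from overlapping sites.
2. Add antibody or isotype afterward, holding cytokine concentration steady. Reversing the order would test only prevention of binding.
3. Wash, detect retained cytokine, and subtract background. Calculate 1 − (antibody signal / isotype signal) to estimate the fraction released.
4. Report an unchanged joint fluid reading as inconclusive unless that cytokine was released on the plate, since a pool that stays bound produces no rise, however large it is.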